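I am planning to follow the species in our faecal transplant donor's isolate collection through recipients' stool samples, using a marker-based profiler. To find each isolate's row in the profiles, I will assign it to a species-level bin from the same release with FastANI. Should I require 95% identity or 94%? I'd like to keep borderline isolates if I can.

Take over 94%, with over 30% alignment, as a provisional rule. It admits slightly broader species, at the price of up to 10–12% divergence inside a bin. However, neither threshold guarantees the right row. A profiler can reliably put a bin's genomes under a different heading within the same release, making a species that engrafted appear absent.

The more important job is to learn which heading your isolates receive. Turn a random handful of genomes from each bin into simulated reads, together with every isolate that misses the threshold. Try three to five per bin at 10× coverage, though those figures lack validation. Run them singly with the recipients' profiler version, database and options.

Where headings agree, change nothing. Move a whole bin if its samples all land under one alternative. If they scatter, examine every member and check contamination before placing each. Threshold failures inherit the profiler's heading, or are excluded without one. A binned isolate that yields no detection has unknown abundance.

Support for this is limited, and better engraftment estimates aren't assured. Use 94% for sorting, then track recipients by the profiler's headings.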